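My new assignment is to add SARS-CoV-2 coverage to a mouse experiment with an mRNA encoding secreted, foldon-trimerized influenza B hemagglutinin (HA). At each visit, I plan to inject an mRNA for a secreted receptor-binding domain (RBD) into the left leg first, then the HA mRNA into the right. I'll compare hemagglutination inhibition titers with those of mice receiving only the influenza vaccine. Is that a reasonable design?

I would worry about the RBD coming first if it preceded B HA within one foldon-linked protein, where an upstream antigen can reduce B titers in mice. Here, first refers only to which syringe I pick up. Each antigen is made from its own mRNA with its own signal peptide, so nothing is fused ahead of the HA. The design is reasonable. I'll hold the HA dose equal between groups, measure hemagglutination inhibition and RBD-binding IgG after the boost, and proceed as planned.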